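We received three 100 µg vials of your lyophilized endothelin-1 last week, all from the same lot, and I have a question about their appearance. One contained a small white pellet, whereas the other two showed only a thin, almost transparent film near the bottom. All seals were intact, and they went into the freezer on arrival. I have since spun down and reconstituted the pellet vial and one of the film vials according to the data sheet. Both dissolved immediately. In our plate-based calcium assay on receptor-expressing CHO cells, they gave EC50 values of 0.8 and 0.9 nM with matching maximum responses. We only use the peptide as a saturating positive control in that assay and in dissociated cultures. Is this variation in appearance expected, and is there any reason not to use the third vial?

Yes, this variation is normal, and nothing you describe is a reason to avoid the third vial. At 100 µg there is very little material, and it can dry as either a white pellet or a nearly invisible film, depending on how the solution sat and froze in the vial.

Your assay confirms this in practice. EC50 values of 0.8 and 0.9 nM are indistinguishable within ordinary assay variation and are in the expected range for endothelin-1. The third vial needs no separate testing for use as a saturating control.

To get the most from it:

- Keep it sealed and dry at −20 °C or below until needed.
- Let it reach room temperature before opening to avoid condensation, then spin it down.
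- Reconstitute it as you did the others, running the solvent over the lower walls to collect the whole film.
- Freeze single-use aliquots in low-binding tubes to avoid repeated thawing.
- Make working dilutions on the day, with 0.1% BSA if your assay allows, since dilute peptide sticks to plastic.

With those EC50 values, 100 nM should comfortably give a maximal response in your CHO cells, and it is also a usual choice for dissociated cultures.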